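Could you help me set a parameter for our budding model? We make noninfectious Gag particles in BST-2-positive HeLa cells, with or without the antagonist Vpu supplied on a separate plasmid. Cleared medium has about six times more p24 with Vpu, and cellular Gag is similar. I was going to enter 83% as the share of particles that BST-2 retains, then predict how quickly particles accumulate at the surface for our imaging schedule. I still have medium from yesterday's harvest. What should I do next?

Leave the 83% out of the model, because a ratio of total antigen cannot give you particle retention. Your ELISA includes capsid that was outside particles, and without Vpu this may be most of the signal. Your sixfold is probably a lower bound, and the particle difference could be twenty- to fortyfold. In that case, your model would let several times too many particles escape. Similar cellular Gag offers no protection against this error. The evidence across labs is mixed, so let yesterday's medium settle it for your system.

First, hold back some of each sample and pellet equal volumes of the rest at 23,000 g for three hours.

Next, run the starting medium, pellets and post-spin liquid on one ELISA plate. Work in total amounts and make sure each pair of fractions accounts for its starting material. Take particular care with the pellet lacking Vpu, since any loss there will masquerade as tethering.

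Then divide pellet antigen by starting antigen to obtain f for each condition. Your pellet ratio is 6 × f(with Vpu) / f(without Vpu), which you should adjust for any difference in cellular Gag. Hypothetical fractions of 0.8 and 0.2 would give 24-fold. Matching fractions would leave your sixfold standing.

After that, confirm the ratio on an immunoblot by diluting the Vpu pellet stepwise until the capsid bands are equal. Compare Gag cleavage as well, because your ELISA may largely miss the precursor.

Finally, fit the model to the pellet ratio as relative release, stating the assumption of comparable Gag per particle. Call it Vpu-relieved restriction, since any tethering that persists with Vpu is invisible in this comparison. If the medium proves unusable, report a sixfold change in supernatant antigen and run the model across sixfold and severalfold larger effects before fixing your imaging times.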